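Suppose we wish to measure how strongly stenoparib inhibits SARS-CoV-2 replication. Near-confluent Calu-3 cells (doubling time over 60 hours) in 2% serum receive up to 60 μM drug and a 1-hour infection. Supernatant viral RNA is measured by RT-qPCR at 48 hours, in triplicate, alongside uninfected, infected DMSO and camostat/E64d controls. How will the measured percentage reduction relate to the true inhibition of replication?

Supernatant RNA reflects replication per cell, the number of producing cells and any leftover inoculum, so the question is whether the treatment or handling appreciably changes the last two.

Stenoparib inhibits PARP and tankyrase, and can slow cell proliferation as well as affect the virus. In a fast-growing line, fewer cells could pass for antiviral activity. Here, a doubling time over 60 hours allows at most about 1.7-fold growth in 48 hours, so even complete arrest would cut final cell number by only roughly 40%. Near confluence and in 2% serum, the real difference should be much smaller. PARP inhibitor toxicity also depends largely on DNA replication, making extensive killing of these slow cells unlikely, although a viability reading at 60 μM is a sensible confirmation.

The solvent could itself affect the cells, but a 10 mM stock, for example, would give 0.6% DMSO at the top dose. That is generally tolerated, and a matched infected DMSO control accounts for it. Carryover of drug or solvent into the PCR should be negligible after RNA extraction.

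The inoculum also contributes RNA, since some remains on cells and plastic and RT-qPCR counts it whether or not it is infectious. This creates a floor that makes inhibition look weaker. With the usual removal and washing, 48 hours of replication in Calu-3 should put the control signal orders of magnitude above it. A floor of 1% would merely turn a true 90% reduction into about 89%. Camostat/E64d blocks both entry routes and so gives an approximate measure of that floor.

The measured percentage reduction relative to infected DMSO wells should therefore be a good approximation to the true inhibition of viral output over 48 hours. Growth inhibition should inflate it little, and residual input should matter only as inhibition approaches completeness.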